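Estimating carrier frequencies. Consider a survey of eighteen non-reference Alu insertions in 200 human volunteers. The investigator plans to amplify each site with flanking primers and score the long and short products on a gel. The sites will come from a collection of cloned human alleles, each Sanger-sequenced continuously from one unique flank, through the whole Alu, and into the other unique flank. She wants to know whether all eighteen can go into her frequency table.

False Alu calls arise when an insertion is inferred from the way sequencing reads map to a reference. In human genomes, such candidates are often false near 7SL RNA annotations, according to PCR of gene-interrupting calls without a matched comparison. Inspection of alignments also shows that read pairs beside reference Alus mimic insertions. Discovery pipelines therefore exclude 200 bp around 7SL and, for read pairs only, one fragment length around reference Alus.

Here, every insertion has been read in full within a cloned allele, joined to unique sequence at both ends, and the genotypes come from product sizes. No site depends on matching a stray read to an Alu consensus, placing a read among multiple copies, or interpreting the spacing of a pair. Whichever of those processes produces the false calls, it has no part in this survey.

The ordinary analysis is correct. Count two insertion alleles for a person with only the long band, one for both bands, and none for only the short band. Divide each site's total by twice the number of people scored, and report all eighteen frequencies.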